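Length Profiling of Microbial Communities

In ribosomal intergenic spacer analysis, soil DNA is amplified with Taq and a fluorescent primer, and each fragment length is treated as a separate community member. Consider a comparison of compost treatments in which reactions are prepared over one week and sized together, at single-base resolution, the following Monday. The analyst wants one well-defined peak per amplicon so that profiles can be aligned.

Most people would prolong the final extension to complete A-tailing and then refrigerate the tubes. However, Taq can go on to add a second untemplated nucleotide in the cold, and prolonged extension favors it. Older reactions may acquire peaks one base longer, which mimic new community members and can ultimately displace the originals.

Instead, use the shortest extension that removes untailed peaks, and move each batch to −20°C the moment it finishes. The evidence comes from STR typing, so check these primers by comparing frozen and refrigerated portions of one reaction after a week.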